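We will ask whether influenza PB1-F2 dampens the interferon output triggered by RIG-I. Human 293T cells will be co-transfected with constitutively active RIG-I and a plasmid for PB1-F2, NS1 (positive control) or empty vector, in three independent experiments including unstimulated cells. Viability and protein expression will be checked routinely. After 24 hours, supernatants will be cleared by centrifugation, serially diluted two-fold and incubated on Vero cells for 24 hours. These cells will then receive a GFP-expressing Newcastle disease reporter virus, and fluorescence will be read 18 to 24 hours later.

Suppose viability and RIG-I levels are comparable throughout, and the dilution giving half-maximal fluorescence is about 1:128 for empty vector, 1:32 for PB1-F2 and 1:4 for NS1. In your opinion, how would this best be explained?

I'll follow the interferon from its source. Active RIG-I drives its transcription in the 293T cells, the protein is secreted, and it stays in the supernatant when debris is spun out. It then puts the Vero cells into an antiviral state, suppressing GFP. The more interferon there is, the further the supernatant can be diluted before fluorescence recovers. Endpoints of 1:128, 1:32 and 1:4 thus imply about fourfold less activity with PB1-F2 and 32-fold less with NS1.

Could the loss occur simply because the producing cells are dying or receiving less stimulus? That would need a substantial difference, and comparable viability and RIG-I levels argue against both, as well as against a broad shutdown of protein synthesis. Interferon could be made but retained in the cells, which this assay would not distinguish from reduced transcription, but that would still be reduced output.

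Next I wonder what else travels in the supernatant. Residual plasmid complexes or released RNA might stimulate the reporter cells, but Vero cells cannot make their own type I interferon, so they would not amplify that signal. Carried-over PB1-F2 or NS1 would have to enter enough Vero cells, after dilution, to block their response, which is unlikely for these mainly intracellular proteins. Toxic material would lower fluorescence and mimic more interferon, the opposite of the PB1-F2 result. Losses on plastic or during handling should affect all samples similarly, and the unstimulated supernatants reveal any background protection.

I think the best explanation is that PB1-F2 does dampen RIG-I-driven secretion of biologically active interferon, to roughly a quarter of the control level, while NS1 lowers it to about 3% under these conditions. The PB1-F2 shift is two dilution steps, so its size is approximate, but it is credible if seen across the three experiments. The result does not identify which step between RIG-I and secretion is affected.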